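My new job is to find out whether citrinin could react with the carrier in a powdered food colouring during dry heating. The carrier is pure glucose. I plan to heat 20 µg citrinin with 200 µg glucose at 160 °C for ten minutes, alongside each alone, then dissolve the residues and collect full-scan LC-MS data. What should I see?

A small sugar in a vial, with no digestion, looks like the shortcut often taken for starch. Such shortcuts can fail when the replacement behaves unlike the original. Methyl glucoside, for instance, inexplicably consumes citrinin while yielding almost no identifiable conjugates, although starch yields them.

That error needs something to have been replaced, however, and my carrier really is glucose. There is no polymer to represent or to cut up. I expect several isomers eluting ahead of citrinin, with the decarboxylated conjugate at m/z 369.154 and a stronger signal from its further dehydrated form at 351.144. I'll heat the glucose mixture, dissolve it and inject it as planned.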